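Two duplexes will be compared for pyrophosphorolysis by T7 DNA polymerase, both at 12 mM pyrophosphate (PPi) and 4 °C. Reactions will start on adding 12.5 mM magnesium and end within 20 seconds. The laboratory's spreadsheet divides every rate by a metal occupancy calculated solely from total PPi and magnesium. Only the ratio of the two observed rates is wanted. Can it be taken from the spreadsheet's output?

Model answer. Precipitation is the natural worry, but sampling ends before the roughly 30 seconds that it takes after magnesium is added.

The analysis applies a correction for one step to a rate that another step may control. Such corrections can be badly wrong. This polymerase's rates stay hyperbolic with PPi nearly equal to total magnesium, probably because nucleotide release limits them, so dividing by occupancy may well inflate both values severalfold.

To change a ratio, however, the correction must differ between its two members. Both reactions have identical PPi and magnesium totals, so the spreadsheet divides both by the same number, which cancels exactly. Use the output as usual, divide one duplex's rate by the other's, and report that ratio without reprocessing.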